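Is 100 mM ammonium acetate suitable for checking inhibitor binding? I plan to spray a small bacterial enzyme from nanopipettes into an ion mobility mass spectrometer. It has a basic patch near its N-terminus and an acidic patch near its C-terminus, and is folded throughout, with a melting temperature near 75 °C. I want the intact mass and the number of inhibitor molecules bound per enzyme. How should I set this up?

The charge states and cross sections of sprayed ions depend partly on the shape a protein had in solution, so a buffer that changes the shape can change the spectrum. That matters for disordered chains with oppositely charged ends. In acetylated α-synuclein sprayed from nanopipettes, higher ionic strength favours extended ions, probably by screening attraction between those ends. Someone seeking compact ions from such a chain should start at 20 mM ammonium acetate without NaCl.

Your enzyme is folded throughout and melts near 75 °C. Its charged patches sit on a stable structure, so there is no loose chain for salt to release. Ordinary ammonium acetate concentrations are right for measuring the mass and stoichiometry of such proteins, and salt can even make their ions more compact. Follow the normal procedure.

1. Exchange the enzyme into 100 mM ammonium acetate near neutral pH. Removing nonvolatile salts sharpens the peaks and makes a small mass shift easier to see.

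2. Calibrate the mass scale and spray a few micromolar enzyme alone. Use gentle source and trap settings so that a noncovalent complex would survive.

3. Assign the charge states and calculate the mass. For protonated ions, the mass is z × (m/z − 1.007), where z is the charge. Compare it with the expected value.

4. Add the inhibitor at several concentrations, keeping the buffer and any cosolvent the same as in the enzyme-only sample.

5. Subtract the free enzyme's mass from that of each complex, and divide by the inhibitor's mass to get the number bound.

6. Look for occupancy that levels off. A ladder of extra additions that keeps growing at high inhibitor concentration suggests nonspecific attachment during spraying.

Go ahead in 100 mM ammonium acetate, and report the stoichiometry at which specific binding saturates.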